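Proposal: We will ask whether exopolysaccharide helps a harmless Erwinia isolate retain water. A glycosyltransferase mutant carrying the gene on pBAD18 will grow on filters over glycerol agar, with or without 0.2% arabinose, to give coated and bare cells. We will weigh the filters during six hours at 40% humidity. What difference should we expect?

Review: Your "bare" cells still possess the gene, and a disabled component often keeps enough function to matter when conditions favour it. An enzyme missing one anchor for its iron-sulfur cluster can remain quite active, probably because plentiful iron and sulfur during rebuilding fill the weakened site. Here, many slightly leaky plasmids could coat the uninduced cells, and similar drying rates would wrongly suggest that the coat is irrelevant.

The groups could even be reversed. With one Erwinia glycosyltransferase, leakage gives normal polysaccharide and 0.2% arabinose gives mutant levels, for reasons unknown.

Before predicting anything about water, measure polysaccharide per cell at both doses, treating the uninduced culture as a candidate for full rescue. Induce the construct in the wild type too, beside empty vector, to expose harm from excess. Use the empty-vector mutant as your bare sample, and the lowest rescuing dose, possibly zero, for the coated one.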